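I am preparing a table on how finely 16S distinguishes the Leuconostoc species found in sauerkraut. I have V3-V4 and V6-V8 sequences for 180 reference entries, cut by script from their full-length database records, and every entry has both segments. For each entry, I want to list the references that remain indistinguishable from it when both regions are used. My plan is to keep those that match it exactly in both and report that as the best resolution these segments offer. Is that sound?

Yes, go ahead. Combining regions can lengthen a candidate list when a mixture model fits read counts from separate PCRs. There, uneven amplification and sequencing errors can draw in extra references, so a single region sometimes does better. Your segments were cut directly from database records. You have no amplification step, no new read errors and no counts to fit, so your operation really is an intersection.

For each entry, find all references with an identical V3-V4 segment, and retain those whose V6-V8 segment is also identical. An easy implementation is to group the records by their pair of segment sequences. Use the same boundaries throughout, and report each group's members and size. A size of one means that the entry is unique within your collection.

Adding the second segment can split a group or leave it unchanged, but it cannot enlarge it. You therefore have no need to test whether either region alone wins. Label the table as theoretical resolution among these 180 references, and use the combined lists as planned.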